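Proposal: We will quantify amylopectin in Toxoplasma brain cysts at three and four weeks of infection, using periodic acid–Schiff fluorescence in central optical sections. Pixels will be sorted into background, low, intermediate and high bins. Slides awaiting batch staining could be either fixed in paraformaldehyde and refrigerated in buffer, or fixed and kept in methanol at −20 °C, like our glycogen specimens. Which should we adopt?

Review: One option is borrowed from a chemically similar target. Such borrowing helps only if the new target shares the weakness being guarded against, and the treatment may carry its own cost to the readout.

Alcohol keeps soluble glycogen from washing away, but amylopectin granules are already insoluble in water. The cost could not have been deduced: cysts fixed and stored in methanol fluoresce less, by an unknown mechanism. Broad trends remain, but your early cysts may be faint anyway, and further dimming could push real signal into the background bin.

Take the first option for the stronger signal. Specify 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, followed by PBS at 4 °C until staining. Apply this to both ages, set the bins on slides prepared that way, and then hold them constant.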